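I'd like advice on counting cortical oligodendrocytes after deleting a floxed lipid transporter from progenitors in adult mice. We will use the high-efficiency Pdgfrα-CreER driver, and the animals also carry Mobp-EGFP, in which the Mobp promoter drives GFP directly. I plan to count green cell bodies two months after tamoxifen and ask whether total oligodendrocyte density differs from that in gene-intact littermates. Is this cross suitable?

Your GFP comes straight from the Mobp promoter, with no recombination required, so the cross is suitable.

The efficient driver causes trouble when paired with the Cre-dependent reporter Tau-mGFP in adults. For unknown reasons, labeling is then too widespread to trace individual cells. That experiment calls for a pilot, the less efficient Pdgfrα-CreERT2 line, and a separate EdU and CC1 check of cell production. In your mice, Cre deletes the transporter but has no part in switching on the label. Changing drivers would only cost you deletion.

Give both groups the same tamoxifen course and verify loss of the transporter, as you would for any conditional knockout. Sample matching cortical regions and layers, count green cell bodies blind to genotype, and compare densities with the mouse as the unit of analysis. The label includes both old and new oligodendrocytes, which suits your question about total density.

Keep the efficient driver and carry out the counts as planned.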